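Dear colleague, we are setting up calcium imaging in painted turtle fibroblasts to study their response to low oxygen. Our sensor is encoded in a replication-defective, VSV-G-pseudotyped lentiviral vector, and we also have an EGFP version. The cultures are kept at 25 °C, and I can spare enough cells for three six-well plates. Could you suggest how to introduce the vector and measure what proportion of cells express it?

Use your three plates to choose an infection temperature, placing one each at 25, 30 and 37 °C. Doing everything at 25 °C seems gentlest, but is likely to cost you many positive cells because the vector derives from a mammalian virus. I expect a single night at 37 °C to work best. That is an extrapolation from limited experience with sea turtle cells, and the advantage is unconfirmed for lentiviral vectors.

Grow all plates at 25 °C to roughly 40% confluence. At biosafety level 2, give four wells per plate 2 mL of filtered EGFP supernatant diluted equally with complete medium, including 6 µg/mL polybrene. Use the same batch throughout. Give the fifth well medium with polybrene and the sixth medium alone, to distinguish chemical injury from heat injury.

After 16 hours in humidified 5% CO₂, refeed and bring everything back to 25 °C. Divide fluorescent by total cell counts on days three and six. For your sensor, adopt the temperature that leaves the most healthy, proliferating positives, shortening the warm period if necessary.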